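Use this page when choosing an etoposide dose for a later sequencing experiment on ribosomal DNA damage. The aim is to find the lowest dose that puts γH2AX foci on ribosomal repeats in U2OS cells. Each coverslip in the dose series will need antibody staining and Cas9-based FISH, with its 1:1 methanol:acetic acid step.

1. Fix in cold methanol and complete both antibody incubations. Earlier acid abolishes nearly all foci at low doses, pushing your choice too high. Does it dissolve the histones away? Most likely it does.
2. Now add the acid and perform FISH. Finished staining survives, with reduced contrast, so set thresholds afterward.
3. Verify your antibody by running each order beside methanol alone, because different labs obtain different results.
4. If stain-first counts agree with the methanol counts, choose the lowest dose in that series that exceeds untreated cells.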